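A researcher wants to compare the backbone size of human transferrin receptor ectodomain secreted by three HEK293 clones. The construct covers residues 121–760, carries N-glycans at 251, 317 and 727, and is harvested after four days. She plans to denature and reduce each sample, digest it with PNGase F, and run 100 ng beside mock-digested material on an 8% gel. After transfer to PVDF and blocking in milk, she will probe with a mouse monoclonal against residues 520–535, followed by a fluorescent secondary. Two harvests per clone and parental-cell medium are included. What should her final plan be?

PNGase F changes the protein as well as removing its glycans, because each occupied asparagine becomes aspartate. That could weaken detection by an antibody recognising one of those sites, but residues 520–535 lie far from 251, 317 and 727. The added charges should barely affect migration, and would do so similarly across clones. The enzyme is itself a protein in the lane, although at about 35 kDa it runs well below the expected backbone of roughly 72 kDa.

The SDS used for denaturation can inactivate the enzyme, but the usual protocol includes a nonionic detergent to prevent this. Incomplete digestion would probably appear as a ladder between the mock-digested and fully stripped positions. Reduction and denaturation also destroy folded epitopes, which is unlikely to trouble an antibody directed at a short continuous sequence. O-glycans would survive digestion and could imitate a longer backbone, but the receptor's recognised site at threonine 104 lies outside this construct.

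The cells can contribute their own shed receptor, which carries the same epitope and is only slightly longer. Parental medium will show whether there is enough to matter, and will also expose antibody reactions with medium proteins. Proteases released over four days might clip the product, and the two harvests will help separate a consistent property of a clone from one poor culture. Milk contains glycoproteins and biotin, but these matter for lectin or streptavidin detection, neither of which is used here.

She should proceed as planned. Matching bands after digestion will support equal backbone size within the few kilodaltons that an 8% gel resolves, while a difference that persists in both harvests will point to a real difference in the secreted product.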